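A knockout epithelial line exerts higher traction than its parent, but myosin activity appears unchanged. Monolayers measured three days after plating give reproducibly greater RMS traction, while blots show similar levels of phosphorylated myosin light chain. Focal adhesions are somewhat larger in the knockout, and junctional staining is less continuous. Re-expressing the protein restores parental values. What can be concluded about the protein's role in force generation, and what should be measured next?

The protein restrains traction at the confluence you measured, and the rescue supports specificity, but this does not establish a role in force generation itself. The likeliest explanation is redistribution of load from weakened junctions to focal adhesions. Alternatively, the protein may limit adhesion growth directly, or alter local myosin activity that blots average away.

Next, measure parental, knockout and rescued lines at about 80% coverage and fully closed. Traction can fall as a sheet closes, so a knockout that stays flat could pull harder than its parent after closure but less before. Plot absolute traction against coverage to see whether yours do this.

Also measure single-cell traction, alongside spread area. If the difference disappears, it probably depends on junctions, and E-cadherin blockade should push parental monolayers towards knockout values. If it persists, examine adhesion turnover by live paxillin imaging.

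In parallel, stain density-matched monolayers for phosphorylated myosin light chain, looking for a shift from junctions to basal stress fibres. Recoil after junctional laser ablation would then test whether junctional tension has fallen.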